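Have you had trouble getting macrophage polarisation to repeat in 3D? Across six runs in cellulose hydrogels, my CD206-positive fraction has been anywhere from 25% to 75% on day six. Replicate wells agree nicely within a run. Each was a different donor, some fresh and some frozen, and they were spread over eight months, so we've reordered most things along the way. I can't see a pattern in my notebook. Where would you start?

I'd start with the cells. That spread is common with primary macrophages, and donor variation is my best bet, followed by freezing, then serum, M-CSF or gel lots. Your notebook can't separate these because they changed together.

Thaw three donors and run them side by side with one set of reagents, including 2D and IL-4 controls. If the spread returns, it's the cells. If they agree, compare fresh and frozen cells from one donor, then swap lots individually, serum first. Variation confined to 3D points to the gel or cell recovery.

Meanwhile, regate your old files consistently and check median fluorescence, since percentages swing when a population straddles the gate. If you use nanocellulose, check whether a reorder changed its surface group. Without added cytokines, phosphorylated fibrils can induce much more CD206 than carboxylated, sulfated or unmodified ones, even at similar stiffness.

For future runs, reserve single lots, include a frozen reference donor, and report changes against each donor's own control.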